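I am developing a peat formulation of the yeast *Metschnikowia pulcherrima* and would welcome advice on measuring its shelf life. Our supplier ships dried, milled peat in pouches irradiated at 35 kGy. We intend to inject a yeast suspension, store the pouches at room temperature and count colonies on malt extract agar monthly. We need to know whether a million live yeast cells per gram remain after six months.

Add replicate pouches that receive the same volume of sterile liquid without yeast. Store them with the product and plate them every month, including the sixth. Hold the plates for at least a week and state the detection limit.

These pouches matter because irradiation does not guarantee sterility, particularly in dry material. Your injection also waters any surviving organisms, and months of storage give them time to multiply. Total colonies could then meet your specification while the yeast is dying. I cannot say how likely that is in your peat, so incubate and plate moistened samples from each lot beforehand. If anything grows, autoclave the peat in suitable final containers and retest, treating all of it alike because heat alters its chemistry.

Measure yeast recovery on the day of filling. At each sampling, tally the colony types and check representatives with PCR specific to your strain. Multiply the total per gram of dry peat by the confirmed fraction, and compare that with your target on the same basis. If the yeast-free pouches stay blank and identity holds, your ordinary counts are adequate.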